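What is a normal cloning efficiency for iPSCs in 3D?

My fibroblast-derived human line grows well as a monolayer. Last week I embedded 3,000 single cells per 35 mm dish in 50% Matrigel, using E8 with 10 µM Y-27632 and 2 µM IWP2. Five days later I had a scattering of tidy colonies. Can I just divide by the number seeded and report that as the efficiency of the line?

Your arithmetic is fine (100 × colonies / cells seeded gives the percentage), but that medium probably sells the line short. Y-27632 is often sufficient for monolayers, yet it does not by itself rescue isolated cells in Matrigel and E8. Unlike mTeSR1, E8 is albumin-free, and supplying albumin as well as the inhibitor can lift survival to roughly CloneR levels.

Repeat the experiment with 10 mg/mL human or bovine serum albumin, which is 1%, dissolved in your E8 and filtered. Leave your Y-27632 and IWP2 doses as they are. Put the albumin in both the cell suspension and the overlay, then feed without it after 24 hours. You can instead use 10% CloneR in place of albumin and Y-27632, but you still need IWP2 to hold back mesodermal differentiation.

Support for this comes mainly from one lab, and experience elsewhere is uneven. Run your current recipe beside albumin without Y-27632, the combination, and CloneR, with three dishes apiece. If colonies remain scarce, try supplementing for all five days. Report the medium along with your number.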